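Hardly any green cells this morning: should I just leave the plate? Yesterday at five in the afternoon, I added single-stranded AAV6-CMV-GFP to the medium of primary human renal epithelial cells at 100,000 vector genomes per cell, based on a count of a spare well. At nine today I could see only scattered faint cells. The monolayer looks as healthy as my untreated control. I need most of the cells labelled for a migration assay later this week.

Most people would wait a couple more days, and that is right here. Poor labelling points towards the capsid when renal cultures remain dim at about 72 hours with something like AAV2 or AAV9. The first move then is to try AAV6, which you already have on the cells. Sixteen hours is simply early, because the genome must become double-stranded and GFP must accumulate. Feed as normal, then measure the positive percentage of live single cells in one well at 72 hours, gating on your untreated control.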